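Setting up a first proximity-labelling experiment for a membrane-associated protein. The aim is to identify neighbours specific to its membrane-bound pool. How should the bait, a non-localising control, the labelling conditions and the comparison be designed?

I'd use TurboID and compare the wild-type bait with a point mutant that cannot bind the membrane. Add a third line with TurboID anchored to the same face of the same membrane by an unrelated targeting sequence. The mutant accounts for the soluble pool, while the anchored control distinguishes your protein's neighbours from general residents of that compartment. Parental cells reveal endogenous biotinylation and bead background.

Put the enzyme at the end furthest from the targeting region, with a flexible linker of 10 to 15 residues and an epitope tag. Make stable, preferably inducible, lines near endogenous expression, since excess bait spills into the cytosol and erases your contrast. Check that the fusion localises properly and, if possible, rescues a knockout, and that the mutant is equally abundant and doesn't accumulate in the nucleus. Mutations in a lipid-binding domain can sometimes break a protein contact too, making that partner look membrane-specific, so prefer a single substitution and check any known partners by co-immunoprecipitation. Without a clean mutant, use TurboID with a nuclear export signal.

Pilot 50 µM biotin for 10, 30 and 60 minutes, and choose the shortest pulse that gives a clear increase over untreated cells on a streptavidin blot. Fluorescent streptavidin staining should show labelling concentrated at the right compartment. If basal labelling is high, try dialysed serum or miniTurbo. APEX2 is better when you need resolution of about a minute, provided peroxide is tolerable.

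Prepare four independent replicates per line, starting with one 15 cm dish each. Stop labelling with five ice-cold PBS washes, because leftover biotin competes for the beads. Lyse in RIPA, capture equal amounts of protein, usually 1 to 3 mg, on one lot of magnetic streptavidin beads, and wash with RIPA, 1 M KCl, 0.1 M sodium carbonate and 2 M urea. Agree on detergent removal and on-bead digestion with your facility beforehand.

Select proteins enriched at least twofold over the mutant at a 5% false discovery rate, then rank them against the anchored control. Don't automatically discard those shared with it, as the protein that recruits your bait may be an abundant resident.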